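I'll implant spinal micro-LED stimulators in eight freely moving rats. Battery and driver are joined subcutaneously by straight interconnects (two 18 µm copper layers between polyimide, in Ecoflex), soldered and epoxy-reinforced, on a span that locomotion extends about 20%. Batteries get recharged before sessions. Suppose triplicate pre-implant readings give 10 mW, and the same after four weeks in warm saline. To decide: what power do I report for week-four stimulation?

The soak tests sealing, but will the leads survive movement? Copper yields below roughly 1% strain, and straight traces have no spare length to absorb 20%. Ecoflex stretches, but the copper–polyimide strip will instead tug on its joints and buckle, thousands of times daily. Cracked traces or joints are likely well before week four, giving intermittent light and then none. Epoxy only moves the stress to its edge, and recharging cannot fix a broken connection.

I should switch to serpentine leads or generous slack loops, cycle-test them at 20% extension, and measure output at explant, both relaxed and stretched. I can't report 10 mW. Week-four power needs measuring per device, and as built it may well be zero.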